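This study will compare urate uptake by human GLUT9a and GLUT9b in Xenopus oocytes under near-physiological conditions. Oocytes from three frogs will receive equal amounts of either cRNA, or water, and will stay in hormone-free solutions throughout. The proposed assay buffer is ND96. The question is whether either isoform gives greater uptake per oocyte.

ND96 misleads when the aim is to detect insulin stimulation, since GLUT9a responds through the oocyte's receptor in K⁺-free medium but not detectably in ND96. These oocytes receive no hormone, so there is no stimulation to miss. Removing K⁺ would also shift, unequally, the very baselines being compared.

We will therefore express and assay in ND96, using an interval over which uptake is linear. We will subtract each batch's water-injected mean, compare the isoforms within each frog, and report basal uptake in pmol per oocyte per minute.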